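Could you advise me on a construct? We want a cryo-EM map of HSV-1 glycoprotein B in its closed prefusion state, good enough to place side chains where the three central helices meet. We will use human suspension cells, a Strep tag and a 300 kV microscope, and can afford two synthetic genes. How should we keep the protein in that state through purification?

People often worry first about glycosylation, but your human cells take care of that.

The harder issue is that you want to exclude one shape while keeping another built from the same parts. Break something that both need, and you can lose both. Cell biologists meet this with the scaffold protein TKS5, where a double mutation meant to stop lipid binding also stops association with a protein partner.

For gB, the tempting change is a central-helix proline such as H516P. That helix is straight in both postfusion and closed gB, so the proline probably disfavours both. It traps an open, primed intermediate, and you would model splayed helices as the native contacts.

Make your first gene wild-type residues 31–904, behind a signal peptide and your tag. Extract in DDM/CHS at pH 8, expect about 80% closed particles, and isolate them by three-dimensional subclassification. Make the second S392C/A527C, with no added proline. This disulfide gives uniformly closed trimers, but distorts the loop carrying residue 392, so take your native side-chain positions from wild type.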